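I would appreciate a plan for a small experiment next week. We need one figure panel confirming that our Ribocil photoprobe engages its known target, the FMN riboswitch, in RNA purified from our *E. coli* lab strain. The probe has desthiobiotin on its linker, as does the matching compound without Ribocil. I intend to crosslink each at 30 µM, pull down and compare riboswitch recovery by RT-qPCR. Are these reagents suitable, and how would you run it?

Yes, they are suitable. The concern with probes like yours arises when people search for unknown targets by sequencing, or take target competition as proof of a clean pulldown. Pretagged probes can capture substantial unrelated RNA, and a sequencing search can miss the target. For that purpose I would use an alkyne probe and attach the tag after crosslinking.

You are measuring one known target by RT-qPCR against a matching ligand-free compound. That comparison accounts for ligand-independent capture, and read coverage does not enter into it. Whichever of those lies behind the sequencing miss, your question can be answered with what you have.

1. Refold one batch of RNA and divide it into equal portions of 5–10 µg, saving some as input. A common batch keeps the starting riboswitch level the same.
2. Add the Ribocil probe to one portion and the ligand-free compound to another, both at 30 µM. Give a third the same amount of DMSO to show what the beads collect alone.
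3. Incubate for 30 minutes at 37 °C in the dark, then expose all tubes to 365 nm light for 15 minutes.
4. Ethanol-precipitate to remove free probe, redissolve and capture on streptavidin. Wash and elute every sample identically.
5. Measure the riboswitch by RT-qPCR and express recovery as a fraction of input. Include two unrelated transcripts so that readers can see the background.
6. Divide riboswitch recovery with the full probe by recovery with the ligand-free compound, and repeat with independent RNA preparations.

Reproducible enrichment over the ligand-free compound confirms that Ribocil directs the probe to the riboswitch. Similar amounts of unrelated RNA in the two probe samples would not undo that result. There is no need for a new synthesis or a click step, so run it next week with your current pair.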